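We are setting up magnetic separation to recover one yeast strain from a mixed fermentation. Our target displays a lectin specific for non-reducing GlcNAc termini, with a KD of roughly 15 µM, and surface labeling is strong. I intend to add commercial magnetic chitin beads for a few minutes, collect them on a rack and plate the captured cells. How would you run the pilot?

Give some beads a partial chitinase digestion first. As supplied, they may expose too few chain ends for a cell to form several bonds at once, so capture could fail despite strong display. Cutting the chains creates additional ends. Try several digestion times, wash out the released sugars thoroughly, and compare recovery of target and non-displaying yeast on treated and untreated beads. Use the lightest treatment giving selective capture. I am extrapolating from limited evidence with settling beads, so also confirm that yours stay intact and still collect on the magnet.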